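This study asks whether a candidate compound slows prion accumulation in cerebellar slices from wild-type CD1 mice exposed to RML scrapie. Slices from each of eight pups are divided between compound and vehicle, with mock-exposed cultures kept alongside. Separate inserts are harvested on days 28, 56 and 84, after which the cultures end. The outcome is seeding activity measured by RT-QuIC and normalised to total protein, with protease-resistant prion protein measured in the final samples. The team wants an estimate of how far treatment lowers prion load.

**Duration.** The 84-day schedule is retained. Wild-type cultures need about 20 to 24 weeks when the outcome is neuronal or synaptic loss, because degeneration lags well behind accumulation. The outcome here is accumulation itself. Prion load should rise roughly tenfold every week and a half or so and level off around week 11, so the planned harvests cover both the rise and the expected plateau.

**Step 1. Check the assay.** Samples will be coded and balanced across plates. Mock samples must be negative, and seeding activity must rise over time in infected vehicle cultures. Published timing is based on limited evidence, so these controls will also confirm the pace in this batch.

**Step 2. Prepare the values.** Seeding activity per unit of protein will be converted to log10. Technical replicates will contribute to a single value per insert. Samples below the detection limit will be treated as censored.

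**Step 3. Fit the model.** Log10 activity will be modelled with treatment, harvest day as a category, and their interaction, with a random intercept for pup.

**Step 4. Estimate the effect.** The primary contrast is vehicle minus compound on day 56, while load should still be climbing. A difference of d log units will be reported as a 10^d-fold reduction, with a 95% confidence interval. Days 28 and 84 are secondary. A gap that closes by day 84 would suggest that accumulation was delayed.

**Step 5. Cross-check.** Protease-resistant prion protein will be compared between arms on day 84 and reported separately, since it can diverge from seeding activity late in infection. Compound will be added to a known positive sample to check that carryover does not inhibit RT-QuIC.

**Step 6. Report.** All lost inserts will be listed by arm, together with protein yields, to help reveal toxicity. Conclusions will concern prion load and will make no claim about neuronal survival.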